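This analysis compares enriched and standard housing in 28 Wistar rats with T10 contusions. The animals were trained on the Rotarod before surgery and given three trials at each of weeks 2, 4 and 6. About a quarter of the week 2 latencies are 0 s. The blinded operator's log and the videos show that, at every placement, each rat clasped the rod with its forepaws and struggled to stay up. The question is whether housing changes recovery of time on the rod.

All trials will be analysed as recorded, including the zeros.

Zeros become misleading when injured rats decline the task by jumping, letting go or never taking hold. Scoring those trials as inability mixes willingness with motor function and dilutes group differences. Here, the log and videos show grasp and effort at every placement. Each zero therefore belongs to a rat that tried and could not support itself, and no recoding or separate refusal analysis is needed.

We will average the three trials for each rat at each session. Session means will be compared using a mixed model with housing, week and their interaction as fixed effects and rat as a random effect. We will report the housing difference at each week with a 95% confidence interval and plot individual trajectories. If the cluster of zeros makes the residuals unsuitable, intervals will come from bootstrapping whole rats within housing groups, keeping cage mates together.

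No animal will be excluded for scoring zero, since removing the most impaired rats would overstate recovery.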